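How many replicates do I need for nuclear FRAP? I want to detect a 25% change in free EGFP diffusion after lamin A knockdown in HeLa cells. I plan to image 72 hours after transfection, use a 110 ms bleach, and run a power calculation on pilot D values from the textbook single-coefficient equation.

You would be sizing the experiment around an estimate that lumps all molecules together. If it blends two populations, replication just makes the blend more precise, without revealing whether speed or composition changed.

Slow EGFP can't escape during the bleach, so it counts for more than its abundance. A few percent appearing after knockdown could supply your entire 25% while the fast D stays put. Published results conflict on whether this pool exists, HeLa included, so use the pilot to check.

Simulate your 110 ms bleach and acquisition delay inside the measured nuclei. Start with one component per condition and average the residuals, watching the first frames. Adopt a second pool only where it gets rid of a reproducible mismatch, trying starting values near 50 µm²/s, 1 µm²/s and 5% slow. Then calculate replicate numbers from the variation in fast D between independent experiments, and compare the slow fraction as a separate endpoint.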